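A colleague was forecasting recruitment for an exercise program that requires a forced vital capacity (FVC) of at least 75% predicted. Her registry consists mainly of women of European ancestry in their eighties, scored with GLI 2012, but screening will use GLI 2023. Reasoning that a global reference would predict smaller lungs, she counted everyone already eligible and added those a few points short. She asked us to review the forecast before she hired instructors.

GLI 2023 is a fresh fit, so the 2012 group predictions do not bound it. Each ancestry group received one weight per sex, and Europeans still dominate the oldest weighted data. The age curve seems to have absorbed this, though that explanation has not been confirmed by refitting. At average height, predicted FVC passes the European value at about 78 in women and 91 in men, and earlier in taller people.

Her adjustment therefore runs the wrong way for most of this registry. Women just short of eligibility will generally remain so, and some who now qualify may drop out.

Before hiring, she should evaluate both equations for each person's age, sex and height, multiply the stored percentage by the 2012 prediction divided by the 2023 prediction, and recount those reaching 75%. That count should determine staffing. She should also count under GLI 2012 Other, which retains the earlier age trajectory, and report any material difference. Both references have few very old participants, so neither count settles who is healthy.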